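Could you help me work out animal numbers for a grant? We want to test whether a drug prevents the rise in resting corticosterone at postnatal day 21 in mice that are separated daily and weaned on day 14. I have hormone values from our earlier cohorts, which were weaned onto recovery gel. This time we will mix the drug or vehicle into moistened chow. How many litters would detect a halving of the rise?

First establish that your vehicle group will have a rise to prevent. Early-weaned pups on moistened chow usually remain near control corticosterone. Low-protein, vitamin-free gel stunts growth and raises the hormone, possibly through malnutrition, so no fraction of your old effect is a safe estimate. The evidence comes from one strain, so check in your colony.

1. Pilot normally reared controls against separated pups on vehicle chow and on your original gel, using several litters each. Record weights and agree on humane endpoints for poor growth.

2. Calculate litters per group as 16 × (SD/difference)² for 80% power at two-sided α = 0.05. Use the standard deviation of litter means and half the pilot rise on your chosen diet. Detecting half the rise takes four times as many litters as detecting all of it.

3. If chow gives almost no rise, consider stress reactivity or behavior instead. Alternatively, keep gel alone, deliver the drug another way, and propose it as a treatment for combined separation and nutritional stress.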